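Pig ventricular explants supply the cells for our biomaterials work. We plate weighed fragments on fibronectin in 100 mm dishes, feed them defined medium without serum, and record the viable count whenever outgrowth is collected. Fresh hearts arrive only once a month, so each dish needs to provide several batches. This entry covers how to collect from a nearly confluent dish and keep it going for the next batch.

Give the dish fresh fibronectin every time you harvest and keep the explants. Simply rinsing and refeeding risks a very small next batch, because TrypLE appears to strip the coating and our medium may supply nothing to replace it.

1. Aspirate the medium and wash with calcium- and magnesium-free saline. These ions support attachment and slow the release.
2. Add 1× TrypLE Select at 37°C until the outgrowth lifts, for no more than about seven or eight minutes. Even this short exposure can impair the surface.
3. Dilute, collect and count the cells. Rinse away leftover enzyme gently, since the fragments must stay anchored.
4. **Cover the plastic and fragments with 10 µg/mL fibronectin in saline for 30 minutes.** Start with 5 mL per dish at 37°C. This gives the next cells a foothold, which leftover coating and cell-made matrix cannot be trusted to provide. Alternatively, include 10 µg/mL fibronectin in the fresh medium.
5. Exchange the coating solution for complete serum-free medium and return the dish to the incubator, because saline will not sustain the tissue.
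6. Inspect over the next few days. Cells should flatten and move outward. If you see clumps beside bare plastic, suspect poor attachment before discarding the tissue as spent.
7. Collect again near confluence, and recoat if the dish is continuing. Allow about a week, but let the appearance of the culture decide.

This precaution rests on limited experience with human atrial tissue, and some serum-free setups manage without it. Check it for pig tissue before promising batches. Divide fragments from several animals by weight among refeeding alone, recoating and supplemented medium, then compare viable cells per milligram and the ratio of second to first harvest. Dishes harvested only once need no recoating, and those fed serum probably need none either.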